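Someone dyeing virus-like particles would naturally take a brighter preparation to mean better-labelled particles. However, vesicles shed by the producer cells purify alongside them and can carry nearly all the dye. The intended particles may be barely labelled, which becomes apparent when they are examined individually.

A plant scientist can be misled by a loss instead of a glow. Manganese disappears from hydroponic solution partly into plants and partly elsewhere, possibly by precipitation, so depletion overstates uptake. In both fields, a convenient total has more than one contributor, and the target needs measuring directly.

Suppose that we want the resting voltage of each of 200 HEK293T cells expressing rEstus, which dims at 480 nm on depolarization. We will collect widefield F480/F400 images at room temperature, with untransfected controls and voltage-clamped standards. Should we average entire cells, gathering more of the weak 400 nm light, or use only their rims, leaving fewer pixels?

The larger region gains light by admitting additional sources, which will all be counted as the one of interest. Internal compartments stand where the vesicles and the stray manganese did. Their sensor does not follow surface voltage and, probably because of low pH, can be conspicuous at 400 nm despite a dark interior at 480 nm. Entire cells thus read too depolarized. Calibrating on entire cells absorbs the average excess, but individual departures from it still pass for voltage.

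Choose the rims, since untransfected controls cannot reproduce light from internal sensor. Locate each band at 480 nm, match its width to the visible edge, and drop segments that contact 400 nm spots. Use those pixels for both wavelengths, taking particular care over the 400 nm background, and apply the same rule to the clamped standards.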